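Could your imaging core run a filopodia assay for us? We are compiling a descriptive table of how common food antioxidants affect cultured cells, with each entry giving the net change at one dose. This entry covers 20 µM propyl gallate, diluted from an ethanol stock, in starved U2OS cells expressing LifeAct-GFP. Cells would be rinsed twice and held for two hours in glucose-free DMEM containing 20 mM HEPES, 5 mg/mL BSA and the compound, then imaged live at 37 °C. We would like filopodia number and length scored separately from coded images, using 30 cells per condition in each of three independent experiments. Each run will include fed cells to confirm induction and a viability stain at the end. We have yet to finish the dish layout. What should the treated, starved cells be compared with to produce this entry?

The treated dishes will experience starvation, ethanol and propyl gallate together, and the entry should reflect only the last of these. That rules out the fed cells as the comparator, although they will tell me whether starvation induced filopodia in that run. Starved cells with nothing added come closer, but any effect of ethanol on the membrane or actin would then be credited to the compound. Imaging the same cells before treatment would mix its effect with two hours of starvation.

I do wonder whether the cells will really see 20 µM of an antioxidant. BSA at 5 mg/mL is likely to bind some of it. Gallates can also oxidize in DMEM and generate hydrogen peroxide, and cells without glucose have less capacity to regenerate the NADPH needed to clear it, especially if the medium lacks pyruvate. A change in filopodia could therefore come partly from an oxidant effect.

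Would that justify a catalase arm? It would if you were claiming that propyl gallate acts by scavenging radicals. Your table, however, reports the net result of adding one dose under stated conditions. Albumin binding and any peroxide formed are part of that result, so I see no reason to subtract them or trace their contributions.

The remaining ways I could be misled seem well covered. Dying cells can leave retraction fibers that resemble filopodia, but your viability stain should flag overt toxicity. LifeAct-GFP expression, rinsing and illumination can all influence protrusions, but both groups share them, and coding the images protects the scoring. Timing is the one thing I would watch in the layout, since imaging 30 live cells takes long enough for a waiting dish to become more starved.

Yes, we can run this, and I am confident the right comparison is starved cells given the same final concentration of ethanol, rinsed identically and held in the same batch of HEPES and BSA medium. I would stagger the dishes so that each is imaged at two hours, then report the changes in number and length against that vehicle control, with the three experiments as the replicates.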